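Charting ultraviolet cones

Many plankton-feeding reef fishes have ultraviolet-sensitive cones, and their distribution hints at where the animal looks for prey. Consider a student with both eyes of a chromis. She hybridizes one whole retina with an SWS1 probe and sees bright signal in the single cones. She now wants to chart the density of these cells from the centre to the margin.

The two eyes should do different jobs. The hybridized retina reveals which cells express the gene, but its counts may be low and its peaks misplaced, apparently because processing sheds photoreceptors. Brightness is no guarantee of completeness. Having confirmed that virtually all single cones in intact areas are positive, the student should fix and mount the second retina without hybridizing it, count single cones on a systematic random grid, and divide by frame area. The evidence for shedding is modest, and comparing matching regions lets her assess the deficit herself.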